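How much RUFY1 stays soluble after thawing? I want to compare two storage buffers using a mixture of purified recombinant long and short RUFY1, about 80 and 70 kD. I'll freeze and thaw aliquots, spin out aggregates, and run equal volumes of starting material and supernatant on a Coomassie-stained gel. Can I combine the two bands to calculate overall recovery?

Most people would start by adding the bands, and here that is right. The trouble with RUFY1's 70 kD position arises on HeLa immunoblots probed with sc-398740, where the lower band is non-specific and survives knockdown. You are staining purified proteins directly, with no antibody to cross-react and no lysate to supply an unrelated target.

Add the 80 and 70 kD intensities in each lane, divide the supernatant sum by the starting sum, and choose the buffer with the higher total RUFY1 recovery.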